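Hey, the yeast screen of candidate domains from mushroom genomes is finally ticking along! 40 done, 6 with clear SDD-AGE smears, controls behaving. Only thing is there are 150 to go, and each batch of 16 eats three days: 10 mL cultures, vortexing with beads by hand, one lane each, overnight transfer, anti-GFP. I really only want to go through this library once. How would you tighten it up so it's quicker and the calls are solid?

Move growth and lysis into 96-well plates and run wide gels, so all 150 fit into two plates per replicate.

1. Grow two independent transformants per candidate in 1 to 2 mL deep-well cultures. Keep induction constant, typically 24 hours for galactose, and freeze a 48-hour set to catch slow aggregators.
2. Replace hand vortexing with spheroplasting, using about 0.5 mg/mL Zymolyase 100T in buffered 1.2 M sorbitol with reducing agent for 30 to 60 minutes at 30 °C. Lyse with detergent, nuclease and protease inhibitors, then clear gently. A plate bead beater is equally good if you have one.
3. Add SDS to 2%, keep half at room temperature and boil half for about 7 minutes. Boiling dissolves many amyloids, but some only enter the gel afterwards (how often is unknown), so one lane could miss hits. Load the pairs by multichannel, with positive and soluble controls on every gel. Keep the overnight transfers and run them in parallel.
4. Use a boiled aliquot for an ordinary western, so poorly expressed or cleaved fusions count as untested rather than negative.
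5. Fix your scoring rule now. Call a hit when both transformants smear in either lane, and repeat disagreements from spare frozen pellets. Hits needn't collapse on boiling, but a heat-sensitive control such as [PSI+] Sup35 must. Confirm hits, especially heat-resistant ones, with thioflavin T, controlling for GFP bleed-through.

First try the plate method on your six hits and a few negatives, to check that smaller cultures give enough signal. Then put the remaining earlier negatives in the spare wells, adding a partial plate if needed, since they have had only one lane each and deserve the same paired test.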